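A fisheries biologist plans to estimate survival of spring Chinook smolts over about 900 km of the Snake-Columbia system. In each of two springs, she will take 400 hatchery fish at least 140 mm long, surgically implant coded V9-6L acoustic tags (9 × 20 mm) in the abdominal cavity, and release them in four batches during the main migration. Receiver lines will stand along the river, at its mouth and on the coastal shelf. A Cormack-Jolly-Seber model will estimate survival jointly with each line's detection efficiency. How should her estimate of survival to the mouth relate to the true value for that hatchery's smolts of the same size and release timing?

A Cormack-Jolly-Seber model uses fish detected farther along the route to work out how many passed each earlier line unheard. The shelf receivers therefore let her separate death from missed detection at the mouth. The result is the survival of tagged fish, which represents their untagged peers provided tagging costs them little.

Could the tag or surgery cost enough to matter? The tag weighs roughly 3 g in air, about a tenth of the smallest smolt's mass, and spans a seventh of its length. That is near the upper end of a workable load, but the 140 mm minimum makes it the worst case and excludes the small fish most likely to be harmed. Competent surgery kills few smolts this large, and the likeliest cost over a migration of a few weeks is temporarily slower growth. Any added mortality would push the estimate down, but probably by little relative to its uncertainty, roughly 5 to 10 percentage points either way with 400 fish and imperfect detection.

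Her estimate should be close to the true survival for smolts of that size and release timing.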